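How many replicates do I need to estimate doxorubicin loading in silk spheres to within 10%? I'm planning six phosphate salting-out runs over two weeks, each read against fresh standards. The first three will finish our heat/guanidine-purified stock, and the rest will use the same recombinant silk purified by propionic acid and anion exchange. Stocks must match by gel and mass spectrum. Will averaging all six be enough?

Best answer. People will warn you about instrument drift over two weeks, but fresh standards cover that. Look instead at the change of preparation halfway through. Replicates must sample one population, and confirming that building blocks are chemically identical doesn't establish that they assemble identically. Their folding or trace impurities may still differ.

You may really have two groups of three. Acid-purified silk that skips guanidine can give spheres about twice as negative, with something like 1.7 times the doxorubicin loading, although the evidence is limited. Checking the solutions would mislead you, since there the acid stock is the less negative. Your average could describe neither product, and more runs wouldn't repair it.

Make three independent sphere batches per stock, running both stocks on each day. Measure sphere zeta potential in 10 mM NaCl and overnight loading with 1 mg in 1 ml of 25 µg/ml drug. Report the routes separately, and calculate your final replicate number from the scatter within each. If you need a single product, precipitate both stocks with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate and dialyze against 10 mM Tris, pH 7.5. The spheres should then look alike, but combine their data only if fresh charge and loading measurements agree too.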